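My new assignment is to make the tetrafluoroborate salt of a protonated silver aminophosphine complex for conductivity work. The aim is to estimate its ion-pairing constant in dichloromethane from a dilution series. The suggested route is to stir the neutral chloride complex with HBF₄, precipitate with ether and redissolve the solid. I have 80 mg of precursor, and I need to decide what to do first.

A conductivity cell cannot tell me whether my cation contains silver. That matters because a related complex, with a bulky dimethylaminophenyl phosphine, loses silver to phosphorus protonation with triflic acid, however cold the addition. With cold HCl it protonates at nitrogen and keeps its metal. I have no grounds to trust HBF₄ untested.

I will spend 10 mg on the default experiment, adding 1 equiv of 4 M HCl in dioxane to a CD₂Cl₂ solution at −70 °C. I will take ¹H and proton-decoupled ³¹P spectra at −70, −60 and −50 °C. N–H alongside a new silver-split phosphorus signal would show that an intact form is accessible. A phosphorus singlet and a proton doublet near 500 Hz would rule out that recipe.

HCl will not give me the requested salt, and its product may even be a neutral zwitterion. Another 10 mg therefore gets the same test with HBF₄. Since the known product is said to decompose gradually above −50 °C, I will skip the room-temperature workup and hold back the remaining 60 mg until the HBF₄ sample passes.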